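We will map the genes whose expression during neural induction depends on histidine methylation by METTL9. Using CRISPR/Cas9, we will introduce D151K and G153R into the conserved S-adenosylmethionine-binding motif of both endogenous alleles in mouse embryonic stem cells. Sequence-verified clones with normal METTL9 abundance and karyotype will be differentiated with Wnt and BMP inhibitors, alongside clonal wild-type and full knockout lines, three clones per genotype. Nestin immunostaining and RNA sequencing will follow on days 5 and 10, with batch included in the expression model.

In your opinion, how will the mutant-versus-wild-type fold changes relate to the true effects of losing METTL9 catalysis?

The comparison rests on what your two substitutions do to the protein, so I would first ask whether they leave useful activity. An enzyme with even a few percent of normal turnover can sometimes keep long-lived substrates substantially methylated, which would shrink your fold changes. Here, though, you are reversing a conserved charge and putting a bulky arginine in the tight glycine-rich loop that cradles S-adenosylmethionine. Either change should be severely damaging, and together they should leave negligible activity. Both alleles are edited, and the divisions needed to expand a clone will dilute out the original enzyme and its methylated products. Measuring 1-methylhistidine on a known substrate against the knockout would confirm this, but I would expect the two to match.

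The substitutions could also do more than intended, by disturbing folding or partner binding and so adding noncatalytic effects. Normal abundance argues against gross destabilisation, although it cannot prove that every interaction survives. Your knockout helps here, since true catalytic effects should generally appear in both lines, while changes unique to the mutant would deserve suspicion.

Finally, editing, single-cell cloning and the induction medium all act on the cells in their own right. Clonal wild types, three clones per genotype and normal karyotypes make a consistent cloning artefact unlikely. The Wnt and BMP inhibitors are common to all lines and have no evident reason to restore or bypass histidine methylation, so they simply define the setting in which you measure its role.

I expect the mutant-versus-wild-type fold changes to track the true effects of losing METTL9 catalysis in both direction and approximate size, without systematic attenuation. They will include downstream effects and any shift in cell composition, which Nestin staining will help you interpret. If the mutant changes much less than the knockout, the likeliest reading is that METTL9 has noncatalytic functions in neural induction.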